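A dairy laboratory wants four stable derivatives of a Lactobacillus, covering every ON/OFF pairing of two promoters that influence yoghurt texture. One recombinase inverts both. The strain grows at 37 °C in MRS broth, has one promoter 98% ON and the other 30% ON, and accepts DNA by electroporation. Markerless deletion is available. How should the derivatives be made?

The goal calls for all states equally, while the source supplies them very unequally. Disabling a switch leaves each lineage where it happened to be, so the yield mirrors the source.

Here OFF/ON would account for 0.6% of deletants, given independence, and a reliable search would take some 500 unrelated clones. A modest screen would probably miss it.

The better prospect is to unlock and relock a single deletant. Express its missing recombinase from a plasmid that replicates in Lactobacillus and can be cured. Such a plasmid can remove orientation bias in Bacteroides, for reasons not yet settled, so test the effect here by PCR against the wild type. If both orientations of each promoter become plentiful, passage several cultures without antibiotic and type the sensitive clones. Allow about 30 for a pairing at 10%, and confirm plasmid loss in every isolate kept.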